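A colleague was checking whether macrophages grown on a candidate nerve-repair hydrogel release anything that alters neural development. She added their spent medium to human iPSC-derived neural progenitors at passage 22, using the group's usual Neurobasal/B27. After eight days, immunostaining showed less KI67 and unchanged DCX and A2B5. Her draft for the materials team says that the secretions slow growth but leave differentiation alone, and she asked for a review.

Rerun the assay in KnockOut DMEM/F-12 with 2% B27, using progenitors below passage 10, before sending this out. Split one batch of spent medium between that base and Neurobasal/B27, each with matched cell-free medium and a differentiation-positive control. With monocyte secretions, Neurobasal/B27 can leave fate markers flat even as KI67 drops, and prolonged culture can abolish the A2B5 response. Slower growth therefore cannot vouch for the other stains. Whether this extends to macrophages and iPSC progenitors is uncertain, and the rerun will test it. Until then, restrict the claim to the conditions used.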